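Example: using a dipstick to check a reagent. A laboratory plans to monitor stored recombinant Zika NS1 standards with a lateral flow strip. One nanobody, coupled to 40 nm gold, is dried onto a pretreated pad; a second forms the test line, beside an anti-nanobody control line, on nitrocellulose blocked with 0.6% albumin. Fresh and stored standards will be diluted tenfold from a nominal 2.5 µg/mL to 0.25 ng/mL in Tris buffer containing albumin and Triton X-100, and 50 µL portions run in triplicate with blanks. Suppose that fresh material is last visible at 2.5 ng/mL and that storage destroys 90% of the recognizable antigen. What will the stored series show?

A test line appears when enough intact NS1 bridges the gold-labelled nanobody and the immobilized one, so visibility depends on the concentration of recognizable antigen. Serum could disturb that binding, but none is present, and both series run in the same buffer.

With only 10% of the antigen remaining, each stored dilution behaves like the next fresh dilution down. The nominal 2,500, 250 and 25 ng/mL samples contain 250, 25 and 2.5 ng/mL of recognizable NS1 and will be positive, the last only faintly. The 2.5 and 0.25 ng/mL samples and blanks will show only the control line. The endpoint thus shifts one tenfold step, to a nominal 25 ng/mL.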